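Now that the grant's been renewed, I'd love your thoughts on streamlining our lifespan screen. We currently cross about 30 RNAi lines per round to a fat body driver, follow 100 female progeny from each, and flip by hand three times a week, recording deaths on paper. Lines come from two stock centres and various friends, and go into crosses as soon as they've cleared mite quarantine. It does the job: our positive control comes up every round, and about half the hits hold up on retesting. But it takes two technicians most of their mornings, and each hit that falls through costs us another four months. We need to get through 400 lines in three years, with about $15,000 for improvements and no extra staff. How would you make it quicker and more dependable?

I'd standardise the incoming lines first, since background and infections can both produce false hits.

1. Bleach embryos during quarantine, including the driver's and controls', to clear gut viruses such as Nora, and confirm by RT-qPCR. Recheck aged controls and hits each round, since a reinfected control can make normal lines look long-lived. Test for Wolbachia, which survives bleaching, and always use driver mothers.
2. Use controls matched to each library, and check KK lines for the 40D insertion.
3. Spend the money on barcodes, tablets, rack flippers, a food dispenser and the virus tests, recording deaths in software such as DLife.
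4. Screen 60 females per line in three vials, accepting less sensitivity to small effects. Starting 35 lines every ten weeks covers 400 in about 30 months.
5. Pilot twice-weekly flips with your positive control to offset the overlapping rounds.
6. Start retests once controls pass median survival, using 150 females, an independent hairpin and a no-driver cross.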